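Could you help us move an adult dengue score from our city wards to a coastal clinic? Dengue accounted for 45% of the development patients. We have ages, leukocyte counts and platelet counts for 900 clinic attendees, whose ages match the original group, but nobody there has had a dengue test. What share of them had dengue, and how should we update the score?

The usual approach estimates that share from the scores by expectation-maximisation, which can miss badly if cases or non-cases look even slightly different on the coast. A plain average of predictions can land closer, but is also unreliable.

Measure the share instead. Test a random selection of eligible attendees, ignoring their scores. Roughly 100 diagnoses buy a 95% margin of ten percentage points, and 400 buy five. Shift the intercept by the natural log of the measured dengue odds divided by 45/55, then verify the revised risks against further confirmed diagnoses.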